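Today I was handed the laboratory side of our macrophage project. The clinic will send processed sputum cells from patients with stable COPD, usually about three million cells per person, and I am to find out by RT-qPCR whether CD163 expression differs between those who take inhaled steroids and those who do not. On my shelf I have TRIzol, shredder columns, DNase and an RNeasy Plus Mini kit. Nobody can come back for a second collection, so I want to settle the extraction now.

My first thought is to treat these like cultured macrophages, but these pellets will also contain bacteria. If the tough ones survive the lysis buffer, as seems likely, the gDNA eliminator will have no access to their DNA, and it can end up in my RNA. Shredding would only make the lysate less viscous.

Would that matter with human primers? It would, because I set my input by absorbance and would be counting DNA as RNA. It might also consume reagents in my random-primed reverse transcription.

I could digest it afterwards, but an hour of DNase is not enough, a full day degrades RNA, and repeated rounds push Ct values up. So I must crack the bacteria before the DNA removal step.

I will split each sample into lots of about one million cells, since I have not validated anything larger. Each gets 350–600 µL of Buffer RLT Plus, enough to cover what stays on the beads. Then comes the part I cannot skip, which is **5 minutes of vortexing with mixed 0.5 and 1.0 mm ceramic beads**. I will spin at 12,000 × g for 1 minute, put the supernatant through the eliminator, and purify the flow-through with no DNase. The TRIzol stays on the shelf, because the beads need that column to take away what they release.

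The evidence is slim, so I will extract a few samples both with and without beads. My test will be universal bacterial PCR directly on the RNA, with no reverse transcription, and I hope to see no band after beads. I must run the polymerase without template first, in case it brings its own bacterial DNA.

Integrity numbers will be muddied by bacterial RNA. I will use roughly 75 and 400 bp amplicons from one human housekeeping transcript, check that their efficiencies match, and read a larger Ct(long) − Ct(short) as more degradation. If degradation is a problem, I will consider the kit's total RNA variant, which keeps fragments under 200 nucleotides.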